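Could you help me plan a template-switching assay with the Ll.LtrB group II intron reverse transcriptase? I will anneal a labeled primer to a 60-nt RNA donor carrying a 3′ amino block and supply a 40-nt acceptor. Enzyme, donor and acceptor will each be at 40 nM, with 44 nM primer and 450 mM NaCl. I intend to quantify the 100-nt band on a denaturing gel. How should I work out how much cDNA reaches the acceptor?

Add a reaction containing everything except the acceptor, and run it beside the complete one. Despite the amino block, this enzyme also jumps to the end or interior of another donor molecule. Those cDNAs run at 90–110 nt, so size alone won't distinguish them from your product. They have been identified in sequenced clones, although their share of the band is unknown. Don't rely on lowering the salt, since switching looks similar at 100–200 mM KCl.

Measure the same region around 100 nt in both lanes. Whatever appears in the lane lacking acceptor cannot be the product you want.

If that lane is practically empty there, quantify your band as planned. If it has appreciable signal, excise the band from the complete reaction, then amplify, clone and sequence it. Align the reads to the primer, the acceptor and the entire donor, and credit only those containing acceptor sequence. If you can't sequence, report the band's intensity as an upper bound on switching to the acceptor.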